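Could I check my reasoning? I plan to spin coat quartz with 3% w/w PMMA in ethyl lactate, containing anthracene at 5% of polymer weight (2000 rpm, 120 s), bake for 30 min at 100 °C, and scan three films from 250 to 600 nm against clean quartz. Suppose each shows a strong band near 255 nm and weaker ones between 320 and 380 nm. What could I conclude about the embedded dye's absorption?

The 255 nm band sits near the short end of your scan, and with twenty times more PMMA than dye and only quartz as the reference, I wonder whether the polymer contributes there. Its only chromophore, though, is a saturated ester, which absorbs weakly near 215 nm and has almost died away by 250 nm. Your films should be roughly 100 nm thick, so that tail would give an absorbance of around 0.001 or less. Anthracene, nominally about 0.3 M in the film with an extinction coefficient of order 100,000 per molar per centimetre, should give a few tenths. The polymer can neither mask that band nor produce the ones at longer wavelengths.

So you can assign the spectrum to anthracene. The strong band is its intense, long-axis π–π* transition, and the weaker series at 320–380 nm is the vibronic progression of its lowest, short-axis transition, with peaks expected near 325, 340, 358 and 377 nm. The embedded dye keeps its characteristic solution-like absorption, reproducibly across your three films.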